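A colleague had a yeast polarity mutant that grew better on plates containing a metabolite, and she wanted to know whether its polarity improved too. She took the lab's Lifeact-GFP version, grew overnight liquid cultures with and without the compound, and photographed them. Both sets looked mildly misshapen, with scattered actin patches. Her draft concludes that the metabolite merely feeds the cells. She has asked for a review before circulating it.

Measure shape in cells without the reporter before accepting this conclusion. Lifeact alters actin dynamics and can partly correct mutant shape, so both groups may have started partly rescued. Scattered patches do not exclude this, because shape can improve while patches stay dispersed.

1. Stain untagged cells with calcofluor. Score width at the septum, septum curvature, septum number and staining intensity separately, since they can respond differently. Confirm the growth benefit in these cultures, as rescue on plates may be absent overnight in liquid.
2. Compare wild type and mutant, each with and without reporter and metabolite. An untreated mutant that looks more normal when tagged indicates suppression. Growth measurements cannot substitute for this.
3. For each biological replicate, calculate rescue as untreated minus treated width. Masking is untagged rescue minus tagged rescue. Report its confidence interval. If the reporter shifts baseline or response, rely on untagged cells and view actin with phalloidin.
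4. Delete an enzyme that degrades the metabolite and measure growth across twofold dilutions. A higher dose requirement points to breakdown products, while stronger rescue suggests the intact molecule. No change is ambiguous, because other breakdown routes may suffice.
5. Repeat the imaging in that background at an effective dose, since a shape response may appear only when breakdown is impaired. Include untreated double mutants, because the deletion alone can improve morphology.
6. Supply the breakdown products and, separately, delete the importer. If the intact molecule acts inside cells, the products should rescue poorly and importer loss should abolish rescue.

Evidence for masking is limited to one fission yeast mutant, so treat it as a possibility to test. Finding it would prove neither a shared mechanism nor restored patches. If clearly defective untagged cells grow better without structural improvement, the reporter does not explain her negative result.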